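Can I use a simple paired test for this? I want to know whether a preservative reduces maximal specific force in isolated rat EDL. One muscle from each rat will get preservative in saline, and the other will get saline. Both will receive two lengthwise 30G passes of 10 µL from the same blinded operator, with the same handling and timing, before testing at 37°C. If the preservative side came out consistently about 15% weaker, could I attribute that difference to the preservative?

Yes. The trouble with injected EDL comes when people compare it with uninjected muscle or an uninjected reference value. Two lengthwise passes of that needle cut maximal specific force by roughly 30% on their own, and that loss then gets blamed on whatever was in the syringe.

Your control side receives the same passes, volume and handling as your test side. Both carry the procedural loss, so it cannot account for a consistent difference between them. Don't subtract 30% from your result, and don't dismiss a 15% effect because it is smaller than the needle's.

Randomize which leg gets the preservative, and record maximal tetanic force at optimal length. Divide by each muscle's cross-sectional area, then calculate preservative minus saline for every rat. Run your paired t test on those values, and give the mean difference with its 95% confidence interval. If that interval lies wholly below zero, conclude that the preservative reduces force relative to vehicle at the dose you injected.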